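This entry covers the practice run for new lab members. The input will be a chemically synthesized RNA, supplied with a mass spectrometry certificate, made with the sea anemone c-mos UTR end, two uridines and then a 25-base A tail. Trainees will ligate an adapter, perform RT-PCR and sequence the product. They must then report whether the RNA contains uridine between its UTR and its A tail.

Accept junction uridines that match the design as real.

1. Merge the reads and locate the UTR end and adapter, because these define the tail's boundaries.
2. Compare the intervening bases with the supplier's specification, since that establishes what went into the tube.
3. Skip the second library method. Junction uridine needs that confirmation in native egg c-mos, where amplicons show much more than other methods, but here it was put in during synthesis.
4. If the reads show the two expected uridines, report them as present and sign off the run.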